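Capture-SELEX is meant to find RNAs that switch shape on binding a small molecule. The library is anchored to a short complementary strand, and molecules released by the ligand are kept. But RNAs that tuck their anchoring sequence inside a fold never attach well, so an excellent switch can remain rare throughout.

Draft genome assembly has a comparable blind spot. Short, unpaired reads cannot bridge long repeats, and the transfer RNA genes clustered there disappear from the draft. Additional reads of the same kind do not restore them. In each case, being present in the input is no guarantee of getting through, and greater effort revisits the same survivors.

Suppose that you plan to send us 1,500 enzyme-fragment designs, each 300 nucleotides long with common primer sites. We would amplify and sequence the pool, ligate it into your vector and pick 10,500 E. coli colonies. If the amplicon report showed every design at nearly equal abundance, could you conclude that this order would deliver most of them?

That report describes the input, like a census of RNAs before anchoring. Ligation, transformation and plating are still to come, and our picker can reach only what they leave. You could therefore expect a nearly full set and receive half. Unlike folds and repeats, the cause of cloning losses is unresolved, so inspecting your sequences will not reliably identify the casualties.

An even pool of identical lengths can still be severely skewed by cloning. Some pools clone evenly, but treat any amplicon simulation as a best case that may overshoot by roughly 10 to 45 percentage points. Ask us to scrape plates carrying many more than 10,500 colonies and sequence their plasmids with minimal amplification. We will forecast from those frequencies and pick in batches from reserved plates. Even tripling the pick may add little, so budget for remaking depleted designs as a smaller pool.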